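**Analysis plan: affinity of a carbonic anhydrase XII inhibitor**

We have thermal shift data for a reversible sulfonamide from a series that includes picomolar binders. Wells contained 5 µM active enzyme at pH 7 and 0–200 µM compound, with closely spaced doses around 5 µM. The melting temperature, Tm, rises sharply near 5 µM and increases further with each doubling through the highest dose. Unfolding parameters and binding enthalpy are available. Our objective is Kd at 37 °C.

The standard analysis fits the entire titration to an equilibrium model, which can make very tight binding look too weak. That happens when Tm jumps at one equivalent and then stays flat, possibly because the complex dissociates too slowly during heating. Our Tm is still increasing at forty equivalents, as equilibrium predicts. We will therefore fit all concentrations.

1. We will fix active protein Pt, ligand-free melting temperature T₀, unfolding enthalpy ΔHu, unfolding heat capacity change ΔCp and binding enthalpy ΔHb. Calculations will use kelvin and molar units, with R as the gas constant.

2. We will calculate the unfolding constant as Ku(T) = exp(−ΔGu/RT), where ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)].

3. We will relate total ligand to Tm through Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))], which accounts for ligand depletion.

4. We will substitute Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)], with Tr = 310.15 K, and optimize Kd(Tr).

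The report will show the full curve and residuals, and give Kd with roughly twofold assay uncertainty.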